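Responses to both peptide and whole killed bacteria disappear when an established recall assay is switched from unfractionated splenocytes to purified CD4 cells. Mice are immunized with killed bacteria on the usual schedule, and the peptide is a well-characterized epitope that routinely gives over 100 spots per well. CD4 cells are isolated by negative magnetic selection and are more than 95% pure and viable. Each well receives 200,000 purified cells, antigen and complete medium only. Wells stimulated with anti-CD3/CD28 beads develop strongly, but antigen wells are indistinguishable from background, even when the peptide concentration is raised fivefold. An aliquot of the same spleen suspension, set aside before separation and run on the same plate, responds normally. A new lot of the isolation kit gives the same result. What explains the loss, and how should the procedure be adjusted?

The purification removed the antigen-presenting cells. Mouse CD4 cells essentially lack MHC class II, so they need B cells, dendritic cells or macrophages to display peptide and process bacteria. Anti-CD3/CD28 beads bypass that requirement, which is why they work while extra peptide does nothing.

Add back splenocytes from naive mice of the same strain, ideally T-depleted. Start with 200,000 per well alongside the 200,000 CD4 cells, titrate from 100,000 to 400,000, and return to the original peptide concentration. Irradiation is unnecessary for an overnight ELISpot.

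On the next plate, compare CD4 cells alone, presenting cells alone and the two together, each with and without antigen, keeping unfractionated spleen as the reference. Recovery only in the mixture confirms the explanation. Include wells with 50,000 and 100,000 CD4 cells, because purification enriches responders roughly fivefold and the spots may merge.

If peptide responses recover but bacterial responses remain weak, use about 20,000 bone marrow-derived dendritic cells per well, pulsed overnight with killed bacteria and washed, since they handle particles better than resting B cells. Run naive CD4 cells with them to reveal bystander cytokine release. If the aim is simply to show CD4 dependence, CD4 depletion or MHC II blockade of whole splenocytes is easier.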